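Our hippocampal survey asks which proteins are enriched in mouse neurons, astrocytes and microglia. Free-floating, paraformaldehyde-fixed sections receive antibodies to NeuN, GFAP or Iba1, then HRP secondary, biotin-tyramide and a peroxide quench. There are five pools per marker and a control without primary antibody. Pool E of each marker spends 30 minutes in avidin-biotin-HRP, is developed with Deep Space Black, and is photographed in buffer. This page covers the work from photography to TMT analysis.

Pool E has never been permanently mounted, and its biotin is still covalently attached. It therefore remains a fifth replicate, and throwing it away would cost precision.

1. Recover pool E for all three markers, so that staining stays balanced.
2. Sonicate pools individually in 4% SDS, 1% deoxycholate and 50 mM triethylammonium bicarbonate, then heat for an hour at 99 °C. This probably releases the avidin, and milder conditions are unproven.
3. Clear the lysates, match protein inputs, reduce and alkylate. Bind to streptavidin at 2% SDS, wash and digest on the beads, treating all pools alike to keep them comparable.
4. Randomize pools to separate channels and flag E, so that it can be examined.
5. Look for E beside A to D in principal component plots and clustered heatmaps. Also compare raw totals and pairwise log ratios, because evidence is limited and small effects remain possible.
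6. Retain E unless it shifts consistently beyond the variation among A to D. In that case, model staining or omit it.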